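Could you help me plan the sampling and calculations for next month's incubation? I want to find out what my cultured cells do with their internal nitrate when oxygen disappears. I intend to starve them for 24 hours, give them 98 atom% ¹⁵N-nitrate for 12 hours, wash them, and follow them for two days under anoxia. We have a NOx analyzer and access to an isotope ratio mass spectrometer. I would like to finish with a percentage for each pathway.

Your NOx analyzer will see all the nitrate consumed, whereas your ¹⁵N products will reflect only its labeled portion. To connect them, you need the enrichment inside the cells. Even after starvation and nearly pure tracer, leftover nitrate can make up about half the store, so a direct comparison could invent a large missing sink. Evidence on typical labeling is thin, and emptying times vary among organisms, so measure your own.

1. Reserve at least three samples from each batch after washing, just as incubation starts. Every percentage will depend on these, so freeze spares.

2. Break the cells with several freeze-thaw cycles. Correct for nitrate in the liquid clinging to them.

3. Run part of each extract on the NOx analyzer for total nitrate. In the rest, eliminate existing nitrite, reduce nitrate to nitrite with cadmium, generate N₂ with sulfamic acid, and quantify its ¹⁵N on the mass spectrometer.

4. Work out f = ¹⁵N-nitrate / total nitrate, with its uncertainty.

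5. Follow total stored nitrate and excess ¹⁵N in ammonium, nitrite, and N₂. The gas term is excess ²⁹N₂ + 2 × excess ³⁰N₂. Assay each product directly, especially if bacteria are present, as they can change the outcome greatly.

6. Compute each percentage as 100 × rise in excess ¹⁵N / (f × fall in stored nitrate), propagating the uncertainty. For illustration, an apparent 48% means 80% if f is 0.6.

7. Verify that no external nitrate enters the cells, or else remeasure f at each sampling. Products should build up while the store drains, and corrected recovery should not lie significantly above 100%.

8. Add up the corrected percentages, and only then consider leakage or assimilation for what is left.

Should you lose both the starting samples and the spares, calculate with 0.98, label the answers as lower bounds, and tabulate them over a plausible range of f. Any gap could then simply be unlabeled product.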